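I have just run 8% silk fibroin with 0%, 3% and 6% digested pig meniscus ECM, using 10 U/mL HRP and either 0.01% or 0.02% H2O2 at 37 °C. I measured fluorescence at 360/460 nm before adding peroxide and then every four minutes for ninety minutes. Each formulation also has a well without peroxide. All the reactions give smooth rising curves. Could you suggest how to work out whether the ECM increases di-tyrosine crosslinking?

Repeat the plate, adding wells of 3% and 6% ECM alone with HRP at each peroxide dose. Meniscus ECM can lose background fluorescence over the first ten minutes or so of the reaction, and you should expect a larger loss at 0.02%. Neither of your current references captures it, and rising silk fluorescence could mask it. Include ECM without HRP to track drift, and add a reading immediately after peroxide.

For silk and blends, subtract F(0), your pre-peroxide value, or that new reading if dilution is noticeable. For each ECM-only condition, find when the mean trace bottoms out, tmin. Measure this yourself, since the ten-minute figure rests on a single ECM source. Calculate E(t) = F(t) − F(tmin) from there onward, and report D = F(0) − F(tmin).

Now overlay each blend on the silk curve plus E(t). A blend above that sum might contain extra crosslinks, or silk might have reduced the background loss. Fluorescence cannot tell you which. Finally, add D to the blend's plateau, and call the effect unresolved if your answer changes. Check separately that the samples gel.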